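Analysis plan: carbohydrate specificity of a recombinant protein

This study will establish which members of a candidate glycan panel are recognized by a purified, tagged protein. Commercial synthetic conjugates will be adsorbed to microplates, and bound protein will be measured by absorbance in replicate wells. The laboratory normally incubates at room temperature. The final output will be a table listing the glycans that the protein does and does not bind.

Every candidate will be tested as both a polyacrylamide and a human serum albumin conjugate. A uniform panel appears well controlled, but spacer, core sugars, density and adsorption can all affect recognition, and a true ligand may give no signal on one carrier. Verified coating does not establish that the protein can reach the glycan. Direct evidence for carrier dependence is limited, so we assume neither a failure rate nor a superior carrier.

**Materials.** Full structure, spacer and loading will be recorded for each product. Epitopes will include their precursor chains where possible, and candidates available in one form will be flagged.

**Measurement.** Both forms and both glycan-free carriers will be coated side by side at about 10 µg/ml, and coating will be verified. The protein will be titrated at room temperature and at 4°C, which may reveal weak interactions. Net signal will equal conjugate signal minus matching carrier signal under the same conditions. Glycans will be ranked only within a carrier.

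**Corroboration.** The pattern, including negatives, will be checked on glycosyltransferase-transfected cells alongside empty-vector controls. Because cells display many glycans, agreement will count as support rather than proof. Positives will be confirmed by preincubation with soluble conjugate, starting near 400 µg/ml, against a non-binding conjugate control.

**Classification.** The table will follow these rules.

- Binding requires a reproducible, specific signal on either carrier, and will be reported with carrier and temperature.
- Binding will be called presentation-dependent when the carriers disagree, and both results will appear without averaging.
- No detectable binding requires failure on both carriers at both temperatures, with working controls.
- A negative will remain unresolved if only one carrier was tested or if the cells contradict it.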